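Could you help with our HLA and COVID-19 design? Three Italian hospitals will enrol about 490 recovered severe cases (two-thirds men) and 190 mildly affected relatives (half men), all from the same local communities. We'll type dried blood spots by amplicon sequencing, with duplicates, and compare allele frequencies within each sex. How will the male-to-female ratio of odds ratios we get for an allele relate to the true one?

From the DNA's side, little happens between fingertip and sequencer. The cells dry, nucleases stall, and the inherited HLA sequence waits unchanged by illness, recovery or transport. Any allele dropout during amplification should affect both sexes alike.

Could enrolment draw men and women from different HLA backgrounds? To distort your ratio, the ancestry mismatch between cases and controls would have to differ by sex. HLA is autosomal and everyone comes from the same communities, so that is unlikely. Having more male cases doesn't itself bias within-sex odds ratios.

Relatives do share alleles with cases, so a risk allele will be enriched among your controls, shifting each odds ratio. But brothers and sisters inherit it equally, so the shift should be similar in both sexes and largely cancel in the ratio. That would fail if relatives were strongly selected by the patient's sex, which nothing here suggests.

Your male-to-female ratio should therefore approximate the true one for severe disease among survivors, with little systematic bias. Account for kinship in the analysis and expect wide intervals: for an allele at 10% frequency, the 95% limits will be roughly twofold either way.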